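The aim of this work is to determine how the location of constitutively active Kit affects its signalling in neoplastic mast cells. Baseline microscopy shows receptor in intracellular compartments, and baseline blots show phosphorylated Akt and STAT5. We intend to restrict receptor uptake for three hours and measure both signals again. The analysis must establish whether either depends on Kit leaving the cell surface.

Receptor abundance will be assessed before signalling. Inhibiting clathrin alone appears to shift mutant Kit into a raft pathway that degrades it within about three hours, so loss of receptor could be mistaken for an effect of location. The main treatment will therefore inhibit both pathways at once.

There will be four arms, each with samples for imaging and blotting: DMSO, Pitstop 2 at 50 µM, filipin at 1 µg/mL, and the combination. Stocks will be made in DMSO, with filipin freshly prepared and protected from light. All additions will occur at time zero and remain for three hours at 37 °C.

To assess location, cells will undergo 20 minutes of fixation in 4% paraformaldehyde, followed by permeabilisation and staining for Kit and transferrin receptor. To assess abundance, lysates will be probed for both receptors and PI3K p85 on blots that distinguish mature Kit (about 160 kDa) from its precursor (about 145 kDa). We will calculate:

Fraction remaining = (mature Kit / p85 in the treated arm) ÷ (mature Kit / p85 in the DMSO arm).

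This fraction should drop with Pitstop 2 alone and stay near one with filipin or the combination. An arm will count as retaining Kit only when a preserved band accompanies plasma membrane staining. Inhibition of transferrin uptake cannot substitute for either. Should the combination fail, we will adjust the filipin dose, watch for membrane damage and consider drug binding by serum.

Each phosphoprotein will then be divided by its total, with the filipin arm identifying effects of cholesterol disruption. Retention is predicted to reduce Akt activation, which arises on endolysosomes, and spare STAT5 activation, which arises on the endoplasmic reticulum.

Those predictions are unconfirmed, support for rescue is limited, and laboratories report differing outcomes. A pilot of all four arms will therefore precede work in each cell line.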